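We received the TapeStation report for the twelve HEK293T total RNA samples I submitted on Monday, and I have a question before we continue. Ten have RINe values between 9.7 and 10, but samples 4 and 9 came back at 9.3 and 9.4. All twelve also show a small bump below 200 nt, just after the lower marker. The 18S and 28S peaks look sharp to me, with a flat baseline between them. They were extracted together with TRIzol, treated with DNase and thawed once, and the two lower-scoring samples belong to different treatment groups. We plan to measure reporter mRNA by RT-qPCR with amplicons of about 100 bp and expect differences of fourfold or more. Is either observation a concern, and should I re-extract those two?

Neither observation is a concern, and I wouldn't re-extract samples 4 and 9. RINe values of 9.3 and 9.4 indicate excellent RNA, well above the 7 or 8 usually asked for, and sharp rRNA peaks with a flat baseline agree with that. Amplicons of about 100 bp tolerate far more degradation than this, so the spread in scores won't create or hide a fourfold difference.

The bump below 200 nt is the normal small RNA fraction, mostly tRNA with 5S and 5.8S rRNA. TRIzol recovers these well, whereas many column kits lose them, so it is expected in all twelve samples.

Go ahead with reverse transcription using the same input for each, typically 500 ng to 1 µg per 20 µL reaction. If the reporter was transfected as a plasmid, include no-RT controls, since plasmid can survive DNase treatment and wouldn't be apparent on this trace. They should come up at least five cycles after the matching samples, which puts the DNA contribution at about 3% or less.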